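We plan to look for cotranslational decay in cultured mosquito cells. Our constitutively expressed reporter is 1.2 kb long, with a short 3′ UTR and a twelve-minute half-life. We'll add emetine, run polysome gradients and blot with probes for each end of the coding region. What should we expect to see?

You'll be sampling a process whose input never stops. When starting material is renewed as fast as it is consumed, it tends to swamp the fleeting forms on the way to destruction. I would therefore expect mostly full-length reporter with both probes, and fragments faint enough to miss even if decay does occur on ribosomes.

To bring them out, halt transcription for about one half-life and then freeze the ribosomes, letting existing messages decay unreplaced. Try actinomycin D at 5 µg/mL for twelve minutes, then add emetine to 100 µg/mL for ten more. Those doses come from Drosophila S2 cells, so confirm that they work in yours and preserve the polysome profile. Run a shorter interval and emetine alone alongside. If decay follows ribosomes from the 5′ end, the shutoff should give a weaker full-length band and relatively more shortened RNA in the polysomes, visible only with the 3′ probe.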